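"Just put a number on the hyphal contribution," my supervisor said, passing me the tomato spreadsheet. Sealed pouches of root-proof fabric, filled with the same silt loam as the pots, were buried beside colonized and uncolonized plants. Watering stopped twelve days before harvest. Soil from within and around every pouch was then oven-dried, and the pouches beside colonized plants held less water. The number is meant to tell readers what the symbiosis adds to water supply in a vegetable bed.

What would that patch of soil have lost with no pouch around it? Neither treatment tells me. As loam dries, it can lose hydraulic contact with fabric, probably by shrinking, and strand water inside. A fungus that reconnects the two sides would look useful even if it added nothing in a bed.

So my number has to wait for two baselines.

First, I need replicate 5 cm tall cores of our soil, without fungus and at the experimental bulk density. Half get fabric laid across the middle.

Second, I saturate them and allow evaporation from the top only, recording tensiometers 1.25 cm either side of mid-height and taking weights morning and evening.

Third, I check whether fabric widens the potential difference at comparable flux and at our harvest moistures. For conductivity I use K = q/(Δh/Δz − 1), with q half the evaporated volume per unit area and time, Δh the lower matric head minus the upper, and Δz their spacing in matching units. Anything past the tensiometers' limit gets labelled as extrapolated. Retention curves alone could miss the obstruction.

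Fourth, I turn the moisture around each pouch into potential using the soil's retention curve. I find that value on the upper sensor records, read off the lower sensors for both core types, and translate back to moisture.

Fifth, I plot both treatments against both baselines, with uncertainty and allowance for differing distances and drying speeds. Uncolonized pouches ought to sit on the fabric baseline. Colonized pouches sitting on the continuous-soil baseline would mean no detected gain, however large the treatment difference.

Finally, fabric can mask structural benefits, so I want retention and conductivity from intact, fabric-free cores of each treatment, compared at matched moisture and matched potential.

Support for this is narrow, and bridging is an inference. Until I've tested our soil, I'll describe the difference as specific to these pouches.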